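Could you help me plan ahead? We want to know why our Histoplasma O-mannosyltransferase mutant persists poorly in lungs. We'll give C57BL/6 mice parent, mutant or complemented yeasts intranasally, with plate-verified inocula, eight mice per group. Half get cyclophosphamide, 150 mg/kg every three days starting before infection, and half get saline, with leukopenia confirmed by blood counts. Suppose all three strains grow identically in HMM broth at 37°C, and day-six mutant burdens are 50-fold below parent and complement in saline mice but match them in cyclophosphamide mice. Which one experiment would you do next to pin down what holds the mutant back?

The rescue makes it tempting to start depleting leukocyte subsets, since a poorly mannosylated wall could expose the yeast to recognition or killing. Before choosing one, it is worth asking how much the result has narrowed things down. Verified inocula and complementation make unequal dosing or a second mutation unlikely. A shared ceiling on burden could disguise a difference in treated mice, but the mutant would still have had to make up a great deal of ground by day six.

Cyclophosphamide itself is harder to interpret. A direct benefit to the mutant from an alkylating agent seems implausible, but the drug suppresses the whole inflammatory response, and that can include the rise in body temperature. Treated mice may also run cool because they are unwell. Your blood counts confirm leukopenia without telling you whether the yeasts were spared contact with leukocytes or simply lived somewhere cooler.

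Equal growth in broth seems to exclude temperature, except that 37°C is only an approximation of a mouse. Healthy animals reach about 38°C during their active hours, and inflammation may push them higher. O-mannosylation supports wall integrity and the folding of secreted proteins, both of which become more demanding with heat. A mutant could therefore be normal at 37°C and stall a degree or two above it. Fiftyfold is fewer than six doublings lost over six days, so slowed growth alone could account for everything. Depleting a subset might also reduce fever, leaving you with the same ambiguity.

I would next grow parent, mutant and complement in HMM at 37, 38, 39 and 40°C, following viable counts for several days and checking the actual liquid temperatures. Heat sensitivity is a serious possibility, though far from established, and this tests it without more mice. A mutant-specific defect at 38 or 39°C would make host temperature the leading explanation, whereas matching curves throughout would give you good grounds to pursue leukocyte killing.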